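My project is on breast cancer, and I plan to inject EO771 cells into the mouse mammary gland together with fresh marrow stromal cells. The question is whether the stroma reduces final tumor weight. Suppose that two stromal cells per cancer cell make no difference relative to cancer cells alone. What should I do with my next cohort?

Most people would add more stroma, but try less, keeping the cancer cell dose unchanged. One stromal cell per ten suppresses both EO771 and B16 melanoma. In subcutaneous B16, suppression weakens at equal numbers and fades at two per tumor cell, although that weakening isn't established for EO771. Results also differ across labs, so compare one preparation at 0.1 and 2 per cancer cell with tumor-only controls, weighing tumors at about two weeks. If 0.1 gives smaller tumors than both other groups, carry on at 0.1.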